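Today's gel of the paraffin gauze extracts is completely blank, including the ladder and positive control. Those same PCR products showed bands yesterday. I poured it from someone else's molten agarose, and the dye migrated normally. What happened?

Most likely the agarose had no stain in it. A missing ladder points to the gel or imaging, and the loading dye migrates whether or not there is any DNA stain. Your colleague may stain after running, or the stain may have deteriorated while the flask was kept hot. Your PCR products are almost certainly fine.

If you still have the gel, soak it for about 30 minutes in 3X GelRed, 1X SYBR Safe or 0.5 µg/ml ethidium bromide, rocking gently in the dark, and image it again. Do it today, because small bands diffuse. If the ladder appears, you have your answer.

While it soaks, check the imager, which is the next suspect. Look at a gel known to have visible bands, and confirm the lamp, filter and exposure. Ask what was in the flask too, since their stain may not suit your settings. Ethidium bromide, for example, shows poorly under blue light.

If the imager works and staining brings nothing back, pour a fresh gel with your own agarose, running buffer and stain, adding the stain at about 60°C. Run just the ladder and positive control first to save your samples, and take a look after ten minutes. Once those show, load about 5 µl of each product. There's no need to repeat the extractions or PCR.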